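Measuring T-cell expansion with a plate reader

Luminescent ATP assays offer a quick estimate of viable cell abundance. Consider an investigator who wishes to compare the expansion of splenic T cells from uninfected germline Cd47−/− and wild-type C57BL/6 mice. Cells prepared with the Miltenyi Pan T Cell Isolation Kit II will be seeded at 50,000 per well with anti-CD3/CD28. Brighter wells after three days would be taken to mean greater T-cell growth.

Seed by T-cell number, and pair the luminescence assay with a flow measurement of T-cell division. Negative selection spares immature NK cells, which do not yet express the cocktail's targets, and CD47-deficient spleens supply more of them. Moreover, NK1.1+ cells divide in stimulated cultures, most noticeably in those from knockouts. Because every living cell contributes ATP, a luminometer cannot assign a difference to T cells.

After isolation, Fc-block a sample of each preparation and stain for viability, CD3, CD4, CD8, NK1.1 and CD122. Set the input as follows:

Live cells per well = 50,000 ÷ CD3+ fraction of live singlets.

The ATP reagent lyses the culture, so prepare duplicate wells with a division-tracking dye. Stain these again at the endpoint and evaluate dilution in CD4+ and CD8+ cells after excluding NK1.1+ events.

Any effect of contaminants on nearby T cells remains. Abundant or unevenly distributed contaminants therefore warrant parallel cultures of sorted CD4+ and CD8+ cells, in which a difference must persist to count as a property of T cells. Luminescence should be reported as total culture ATP, with the conclusion about proliferation resting on the gated wells.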